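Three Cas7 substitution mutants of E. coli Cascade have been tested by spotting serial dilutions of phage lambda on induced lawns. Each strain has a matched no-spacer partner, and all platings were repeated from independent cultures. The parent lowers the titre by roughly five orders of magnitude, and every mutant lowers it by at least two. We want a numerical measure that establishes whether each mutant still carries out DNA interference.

Suppose a spot of volume V at dilution factor d comes from a stock containing N infectious particles per millilitre. If each has probability p of producing a visible plaque, the expected count is C = NVp/d. The apparent titre is therefore T = Cd/V = Np.

Using one stock on both lawns cancels N, giving the efficiency of plaquing:

EOP = T(with spacer) / T(without spacer) = p(with spacer) / p(without spacer).

Here p reflects many successive infection cycles. A weak defence may leave it practically unchanged, so an EOP near one cannot distinguish slight interference from none. A mutant with that result would need a transformation test in pre-induced cells, using target, escape and empty plasmids.

None of these mutants has that result. Each has an EOP of about 0.01 or less, and its matched partner shows that the reduction depends on the spacer. Masking can conceal activity, but it cannot create protection.

The plaque counts therefore suffice. Calculate −log10(EOP) for each replicate, report the mean and confidence interval, and conclude that all three mutants retain interference.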